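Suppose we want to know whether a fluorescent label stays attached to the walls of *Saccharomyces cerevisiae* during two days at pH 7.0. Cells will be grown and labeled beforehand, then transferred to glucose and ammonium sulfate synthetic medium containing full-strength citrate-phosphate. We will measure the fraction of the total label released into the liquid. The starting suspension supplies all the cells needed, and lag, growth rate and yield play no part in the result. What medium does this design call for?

Start with what produces the reading. Label leaves the wall under the conditions in the surrounding liquid, so the released fraction describes pH 7.0 only if the liquid stays there.

Next, yeast growing on ammonium releases acid, enough to take ordinary medium to about pH 3.5 in two days. Some control is therefore necessary.

A buffer's capacity rises with its concentration, and full-strength citrate-phosphate holds ammonium medium at its set pH for that period. The price is growth, because at pH 7 even about 35 mM brings a long lag.

When growth matters, that price forces a compromise: one-tenth-strength buffer with 2.5 g/L each of ammonium sulfate and urea. Cells then grow normally, but the pH may slip by half a unit.

Here the cells are already grown, and neither their lag nor their multiplication enters the answer. The compromise would give up pH control for a benefit we do not need.

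We therefore keep the planned ammonium medium with 165 mM Na₂HPO₄ and 18 mM citric acid, adjust it to 7.0, and note the pH when we collect the liquid.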